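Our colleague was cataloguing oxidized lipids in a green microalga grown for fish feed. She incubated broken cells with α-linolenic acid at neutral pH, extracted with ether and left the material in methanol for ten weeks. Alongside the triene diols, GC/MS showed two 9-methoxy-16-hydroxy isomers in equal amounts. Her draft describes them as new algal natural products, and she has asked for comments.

Pairs like this arise when methanol slowly opens a 15,16-epoxytriene during storage, with no trapping intended. Unlike leukotriene A4, which hydrolyzes in seconds, this epoxide can apparently survive 30 minutes in neutral lysate and then ether extraction. The natural product claim is therefore premature.

Survival has not been established for this alga, so she should analyze a fresh extract, then compare portions stored at −80°C in methanol and in dry acetonitrile. If only methanol yields the pair, she should describe both isomers as storage artifacts that point to an epoxide.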